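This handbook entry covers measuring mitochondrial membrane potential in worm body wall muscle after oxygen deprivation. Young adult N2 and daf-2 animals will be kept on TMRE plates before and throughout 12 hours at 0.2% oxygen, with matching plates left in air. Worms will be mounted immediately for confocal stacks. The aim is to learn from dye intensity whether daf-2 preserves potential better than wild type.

1. Count TMRE puncta per field on maximum projections, blind, in all four groups. Severe hypoxia produces them in wild type, and in muscle nearly all coincide with mitochondrial protein aggregates. They are few in air and much reduced or absent in hypoxic daf-2, so total intensity compares unlike structures.
2. Report counts separately from intensity. If puncta are rare in every group, no correction is needed.
3. Otherwise, calculate the group difference with and without puncta, using identical detection settings. Neither version is the default, because whether their staining reflects potential is unknown. Keeping bound dye could hide depolarization, while removing polarized structures could create the appearance of it.
4. If both versions give the same conclusion, report both.
5. If they disagree, apply FCCP to hypoxic animals and confirm that ordinary mitochondrial staining collapses, which shows that the uncoupler worked.
6. If the puncta persist, try exclusion as the correction. If they vanish, they may be real signal, so report both results and leave the change in potential unresolved.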